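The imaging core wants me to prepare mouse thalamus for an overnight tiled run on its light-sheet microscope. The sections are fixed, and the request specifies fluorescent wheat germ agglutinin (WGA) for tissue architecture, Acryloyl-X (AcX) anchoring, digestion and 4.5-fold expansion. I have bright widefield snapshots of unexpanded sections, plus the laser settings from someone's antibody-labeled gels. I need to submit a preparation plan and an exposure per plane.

Changing microscopes does nothing for a label that has left the gel. I would get the starting intensity times R/4.5³, or about R/91, where R is retention. With so few lysines for AcX to modify, WGA probably has a low R, which makes both my snapshots and the antibody settings poor guides.

My submission will specify mild permeabilization, overnight biotinylated WGA at 5–20 µg/mL, washing, and overnight acrylamide-modified streptavidin at 10–20 µg/mL. Putting that protein in before gelation lets it polymerize into place and keep the map. Further washes, AcX, gelation and digestion follow, with free biotin excluded. After removing protease, I will develop the gel overnight with 1 µM biotin-coupled fluorophore, then wash and expand it.

Those are trial values, and findings elsewhere are inconsistent, so I am booking a short session first. I will compare this preparation with a direct WGA gel and a lectin-free blank, looking for a dim interior that would require thinner sections. That session will determine the exposure.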